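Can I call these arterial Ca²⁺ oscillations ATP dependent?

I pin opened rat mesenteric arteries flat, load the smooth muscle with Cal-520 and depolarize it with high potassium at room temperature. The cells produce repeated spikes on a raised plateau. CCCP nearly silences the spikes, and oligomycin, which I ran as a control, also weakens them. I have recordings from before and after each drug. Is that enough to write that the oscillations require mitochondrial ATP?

Best answer:

The usual reasoning is that both drugs stop mitochondrial ATP synthesis, so a shared effect must reflect ATP loss. The flaw is that oligomycin also keeps the respiratory chain reduced, favouring reactive oxygen species (ROS) that can suppress IP₃ receptor-dependent oscillations. It can therefore mimic CCCP through a different mechanism.

The experiment that matters most is to repeat each drug with a mitochondrial antioxidant.

1. Run vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without 10 µM MitoTEMPO. Image every artery before and after treatment.
2. Fit an asymmetric least squares baseline to each cell's F/F₀ trace and divide by it to obtain spike amplitude and frequency. Measure the plateau too, since an unchanged plateau argues against reduced Ca²⁺ entry.
3. Calculate inhibition as 1 − after/before. Compare it directly with and without MitoTEMPO, using one value per animal and Welch's test for unpaired groups.
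4. Measure total ROS as well as superoxide, because a superoxide probe can miss the rise. Pyocyanin is your positive control and N-acetylcysteine your negative control.
5. Use TMRE to confirm that only CCCP depolarizes mitochondria.
6. If you can, photorelease caged IP₃. A response that survives oligomycin but falls when CCCP is added supports separate mechanisms.

Rescue of oligomycin alone implicates ROS, and spiking with the synthase blocked argues against your proposed sentence. CCCP then probably acts through depolarization. Rescue of both suggests ROS may be the common cause. If neither is rescued, verify that MitoTEMPO prevented the ROS rise, then measure ATP.

Results differ between labs, and the supporting evidence is limited and lacks ATP measurements. Establish how much rescue you get in your own arteries before writing either conclusion.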